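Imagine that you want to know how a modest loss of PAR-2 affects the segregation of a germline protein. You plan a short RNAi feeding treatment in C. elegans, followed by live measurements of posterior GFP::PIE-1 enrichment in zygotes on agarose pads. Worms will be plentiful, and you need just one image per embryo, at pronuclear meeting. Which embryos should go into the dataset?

I would take those that did their early polarizing inside the mother. My reason is borrowed from another weakened background, par-1(T983A), where embryos compressed on pads can give variable results. Conceivably the load upsets polarization as it happens, although being dissected out young could be what matters. For your knockdown, that is grounds for a precaution, and here the precaution costs little.

So lower the coverslip and look at once in transmitted light. Is the maternal pronucleus already on its way to the paternal one? Counting two pronuclei won't tell you. Keep embryos from that point up to meeting, pass over the rest, and select controls the same way before viewing GFP.

What would change my mind? Mount treated and control embryos early and late, on pads and with spacers thicker than the egg, and measure them all at meeting. Matching means and spreads across mounts would persuade me to accept young embryos. A pad effect in late ones would send me to spacers. Were embryos scarce, I would run that comparison first. With worms to spare, mount late.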